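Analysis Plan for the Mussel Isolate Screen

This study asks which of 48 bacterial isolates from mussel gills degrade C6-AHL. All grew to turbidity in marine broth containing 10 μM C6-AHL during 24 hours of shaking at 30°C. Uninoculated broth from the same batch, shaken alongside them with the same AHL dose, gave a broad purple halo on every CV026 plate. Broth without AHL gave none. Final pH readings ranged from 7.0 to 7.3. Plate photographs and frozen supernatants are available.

Halo loss becomes uninterpretable when the medium alone suppresses the response, as seawater-based R2A and casamino acids media can. In those circumstances, grown cells must be pelleted and incubated with AHL in phosphate-buffered saline. Here, uninoculated broth retained a strong response through the entire incubation. We will therefore score the broth cultures directly, with no transfer to buffer.

1. We will match each photographed well to its isolate, its final pH and the controls on the same plate. All readings are below 7.5, so no culture needs to be excluded for alkalinity.
2. We will measure each halo along two perpendicular diameters and average them. The reference will be that plate's incubated, uninoculated broth containing AHL.
3. We will classify halos as absent, reduced or comparable to the reference. Isolates in the first two classes will become candidates, and ambiguous wells will be repeated with equal loading volumes.
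4. We will retest candidates in the same broth, comparing live cells with cells held at 100°C for 15 minutes. Both cell-free controls and the pH measurement will accompany each run. Halo loss confined to live cells will support heat-sensitive biological activity, whereas loss with killed cells will suggest adsorption or heat-stable activity.
5. We will extract candidate and control supernatants with ethyl acetate and measure the remaining C6-AHL by liquid chromatography with mass spectrometry. Percent depletion will be calculated as 100 × (1 − sample signal / incubated control signal).
6. We will report the numbers of candidates and confirmed isolates out of 48, listing the halo class, killed-cell outcome and measured depletion for each candidate.

Isolates with unchanged halos will be described as showing no detectable activity under these conditions. Keeping the assay in broth also retains any enzymes secreted during growth, which pelleting would have discarded.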